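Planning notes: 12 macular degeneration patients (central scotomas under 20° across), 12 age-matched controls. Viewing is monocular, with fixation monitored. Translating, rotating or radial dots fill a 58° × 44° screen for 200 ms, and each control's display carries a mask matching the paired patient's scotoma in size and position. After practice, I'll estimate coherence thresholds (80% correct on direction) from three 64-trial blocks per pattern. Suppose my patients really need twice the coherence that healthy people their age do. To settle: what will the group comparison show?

The main question is whether the mask does more than match the visible field. If it also raised the controls' thresholds, it would shrink the apparent deficit. A 20° disc covers about 314 of the screen's roughly 2,550 square degrees, so at most about 12% is lost. Signal and noise dots are removed in equal proportion, leaving coherence unchanged. If thresholds vary inversely with the square root of visible dot number, the cost is roughly 7%, whereas erasing the deficit would require a 100% rise. Central dots may carry extra weight, but peripheral vision integrates large-field motion well, provided the dots are easily visible.

The mask also makes dots appear and vanish at its edge and may hide the centre of rotation or expansion. Those edge transients involve few dots and favour neither response, while clockwise versus anticlockwise and inward versus outward motion remain specified throughout the surrounding field. Hiding the centre would matter much more if the task were to locate it.

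The remaining steps do little to the comparison. Covering one eye removes binocular summation in both groups, and both see the same screen borders. Practice reduces unfamiliarity with the mask. A screen-fixed mask does not follow the eye as a scotoma does, but monitored fixation and a 200 ms exposure leave almost no opportunity to look around it.

The comparison should therefore show patients needing about twice the controls' coherence for all three patterns, perhaps roughly 1.9 times where the masks are largest. On log thresholds, that is a group effect near 0.3 log units with little group × pattern interaction, which 12 people per group should detect given ordinary variability. The mask will not hide a deficit of that size.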